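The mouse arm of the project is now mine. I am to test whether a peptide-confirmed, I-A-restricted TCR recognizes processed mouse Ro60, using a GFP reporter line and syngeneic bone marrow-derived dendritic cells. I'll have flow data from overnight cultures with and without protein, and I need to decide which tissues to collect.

I'll want blood as well as marrow, so that I can run mononuclear cells or monocytes beside the dendritic cells. A human Ro60 reporter is known to fire on cultured dendritic cells without added antigen. I can't assume mice behave alike, but if they do, a flat comparison could make me dismiss a well-processed epitope. Weaker presenters may give me a lower floor.

Each population will be tested unloaded and with Ro60 immune complexes. I'll borrow the human conditions as a first try: premix with anti-Ro60 IgG for at least an hour, then dilute tenfold to 2 µg/mL protein and 20 µg/mL IgG. Controls will include unrelated complexes, Ro60 with nonimmune IgG and cognate peptide.

Anti-I-A versus isotype, at 10 µg/mL, will tell me whether a signal needs I-A, though it won't name the peptide.

If unloaded dendritic cells are quiet, I'll use them. If they give a strong, blockable signal, I'll retain the TCR and base my call on a blockable gain over controls in whichever population starts quiet.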